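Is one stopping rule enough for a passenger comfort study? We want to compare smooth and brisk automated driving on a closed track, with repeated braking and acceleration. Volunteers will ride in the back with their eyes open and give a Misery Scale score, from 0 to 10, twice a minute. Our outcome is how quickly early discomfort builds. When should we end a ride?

Most people would park at 6, mild nausea, and assume that vomiting is still some way off. That assumption fails in blindfolded fore-and-aft oscillation, where roughly a quarter of adults, over several sessions, retch or vomit at least once within 30 seconds of reporting 6. Even level scores can precede it. The risk in a real car with a view is unknown, so take the same precautions and check.

Mention vomiting when obtaining consent, and carry bags and a cleanup kit within reach. Since you need only early discomfort, try ending at 4 or above. Also ask a yes/no nausea question with each score, and let passengers request a halt at any time. These rules are sensible to try, but their protection has yet to be demonstrated.

During pilot drives, teach that any mild nausea counts as 6. Watch passengers for five minutes after parking, then ask when nausea began and how bad it was at the stop. Retrain anyone who reported late.

Start with parking at 4 or the first yes, with bags aboard every ride.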